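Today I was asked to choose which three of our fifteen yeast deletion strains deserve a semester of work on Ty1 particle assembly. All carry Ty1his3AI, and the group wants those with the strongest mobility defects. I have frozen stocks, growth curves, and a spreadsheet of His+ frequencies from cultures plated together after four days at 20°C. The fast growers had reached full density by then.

I can't rank these yet. His+ frequency isn't a permanent tally: it drops during regrowth, and entering stationary phase can cut apparent rates roughly sixfold. My best candidates might simply have saturated first.

I'll restart everything, including the parent, at 5,000 cells/mL at 20°C. Each strain gets about eleven doublings, however long that takes, and goes straight onto selective and rich plates while still mid-exponential, with no overnight recovery. The bias may differ in our background, so I'll confirm the shortlist at another density before we commit the semester.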